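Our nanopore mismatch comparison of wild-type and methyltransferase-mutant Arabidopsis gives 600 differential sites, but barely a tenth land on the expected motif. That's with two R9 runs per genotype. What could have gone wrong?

My first suspect is how the motif was scored. R9 reads about five bases at once, so errors often fall beside the modified base. Merge neighboring hits, search five bases either side on the transcript strand, and plot distance to the nearest motif against coverage-matched positions from the same transcripts. That background matters because, assuming this is m6A, DRACH is common by chance. A central peak and 3′ UTR enrichment would mean you have real signal.

If you already allowed a window, suspect genetic background, since mutant lines often carry variants absent from the lab's wild type. Look for near-complete substitutions in one genotype or hits clustered along a chromosome, confirm a few in genomic DNA, and mask them.

Next come noise and batch effects. Basecall all four runs identically, require 30 to 50 reads per site in each, and use a replicate-aware test such as differr, keeping sites where errors fall in the mutant. The quickest check is to regroup the runs with one of each genotype per side. If that also gives hundreds of hits, your list is largely technical.

If enrichment stays weak, run xPore on the raw signal, compare with published miCLIP sites, and check by LC-MS on poly(A) RNA how much methylation the mutant loses. A weak allele may leave little to find.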